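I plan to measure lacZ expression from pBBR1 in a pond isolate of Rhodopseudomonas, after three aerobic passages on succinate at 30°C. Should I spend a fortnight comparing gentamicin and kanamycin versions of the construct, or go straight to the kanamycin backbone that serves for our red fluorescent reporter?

Your measurement comes many generations after you load the cells with a new cargo. Whenever carrying something slows growth, unburdened neighbours gain ground. Mammalian cultures gene-edited using polyethylenimine can lose edited cells this way, probably because those cells took up the most toxic reagent.

Your unburdened cells would be any that drop the plasmid and withstand the drug. They would dilute the activity, and you would underrate the promoter.

I can only suspect this in your isolate, but I would spend the fortnight. In R. palustris CGA009, kanamycin equals gentamicin for pBBR1 with mRFP, yet averages less than one plasmid per chromosome with lacZ, or with an RSF1010 origin. Weak killing may be why, and gentamicin at 300 µg/mL is the default there.

See which drug stops your wild type sooner, and which leaves survivors after ten days on drug-free plates. Then passage both lacZ constructs as planned and run qPCR for the marker against a single-copy chromosomal gene. Reject any version whose ratio falls below one.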